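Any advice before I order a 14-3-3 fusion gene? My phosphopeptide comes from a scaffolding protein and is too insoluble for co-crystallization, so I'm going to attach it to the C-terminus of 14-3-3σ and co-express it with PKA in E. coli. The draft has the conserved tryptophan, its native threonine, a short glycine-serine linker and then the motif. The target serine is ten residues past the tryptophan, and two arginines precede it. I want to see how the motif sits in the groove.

Change the linker serines to glycine or alanine, keeping the spacing and the native threonine. In this kind of fusion, an apparently phosphorylated linker serine can occupy a neighboring dimer's groove backwards, in place of the motif. That has been seen in just one low-resolution structure and the substitution is untested, but it costs almost nothing before you order. Your arginines alone don't predict trouble, so leave the motif as it is.

When you have data, don't paste in a peptide from a known complex, which would simply assume the residue and direction. Calculate a map without peptide, display symmetry mates, and trace the tail into each groove separately. Count the tryptophan as zero. Residue n can reach at most 3.8 × n Å between alpha carbons, so a pocket 25 Å away excludes positions up to six. A nearby pocket doesn't exclude your target, since the tether can loop. In poor density, refine each candidate identically in both directions and compare omit maps. If position ten binds forwards, keep it and build your motif.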